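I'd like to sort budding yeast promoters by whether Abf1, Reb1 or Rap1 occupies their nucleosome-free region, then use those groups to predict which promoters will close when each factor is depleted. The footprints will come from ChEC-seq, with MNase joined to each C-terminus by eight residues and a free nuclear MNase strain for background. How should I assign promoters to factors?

Build the Rap1 fusion with the standard 33-residue linker before assigning anything. Bench experience says to expect no detectable Rap1 cleavage with eight residues, so its promoters would wrongly look unoccupied or be credited solely to another factor. With the long linker, Rap1 cuts strongly. Your Abf1 and Reb1 designs can stay, since shortening leaves their cutting patterns essentially unchanged. Then scale each sample's fragment-end counts by genome size divided by mapped fragments, subtract equally scaled free MNase counts, and group promoters by which factors cut above background at their motifs.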